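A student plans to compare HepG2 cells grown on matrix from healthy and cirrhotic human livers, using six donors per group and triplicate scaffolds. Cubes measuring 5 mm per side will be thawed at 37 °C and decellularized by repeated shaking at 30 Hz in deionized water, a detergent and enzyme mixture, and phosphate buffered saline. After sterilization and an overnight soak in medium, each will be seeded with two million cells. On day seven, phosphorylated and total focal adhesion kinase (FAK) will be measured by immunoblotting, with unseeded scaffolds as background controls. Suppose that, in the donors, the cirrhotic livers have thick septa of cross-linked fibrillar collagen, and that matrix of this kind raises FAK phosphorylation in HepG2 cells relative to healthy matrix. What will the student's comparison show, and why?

Cells on cirrhotic scaffolds should show a higher ratio of phosphorylated to total FAK than cells on healthy scaffolds, because the matrix features that drive this response will largely survive decellularization.

Shaking at 30 Hz with detergent and enzyme sounds harsh enough to erase the difference between the livers. For that to happen, however, it would have to remove or dismantle the collagen septa, which are among the toughest structures in the tissue. Water bursts cells, detergent dissolves membranes, and the enzymes normally used for decellularization, such as trypsin or nucleases, do little to intact triple-helical collagen. Cross-linking makes the fibrils more resistant still. Shaking mainly speeds the movement of reagents and debris through the small cubes. Some glycosaminoglycans and loosely bound proteins will be lost, but both groups receive the same treatment, and the cirrhotic scaffolds will remain richer in dense, stiff collagen.

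HepG2 cells attach to this collagen through integrins. A stiffer matrix resists their pulling, which promotes integrin clustering, maturation of focal adhesions and FAK autophosphorylation at tyrosine 397. Seven days is ample time for the cells to establish these contacts.

The measurement is suited to detecting the effect. Dividing phosphorylated FAK by total FAK allows for differences in how many cells each scaffold supports, while the unseeded scaffolds reveal any signal from residual donor protein. The student should average the triplicates for each donor and compare six values with six. The size of the increase will vary among donors, but the cirrhotic group should be higher on average, reflecting a real response to the diseased matrix.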